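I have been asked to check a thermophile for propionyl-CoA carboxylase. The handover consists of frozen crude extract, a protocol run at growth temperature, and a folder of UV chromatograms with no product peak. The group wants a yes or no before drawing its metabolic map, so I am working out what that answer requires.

These traces only tell me that methylmalonyl-CoA did not accumulate. Hot extract could be cleaving off the CoA before any downstream enzyme acts, so even a succinate search might miss it. My first target is therefore methylmalonate itself. I will supply [¹³C]bicarbonate, dry timed samples without hot acid, and run GC-MS after MTBSTFA treatment. At methylmalonate's retention time, I want m/z 290 rising beyond its natural share, about 24% of 289, and depending on ATP and propionyl-CoA. Spiking the thioester into hot extract will test whether my suspicion holds.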